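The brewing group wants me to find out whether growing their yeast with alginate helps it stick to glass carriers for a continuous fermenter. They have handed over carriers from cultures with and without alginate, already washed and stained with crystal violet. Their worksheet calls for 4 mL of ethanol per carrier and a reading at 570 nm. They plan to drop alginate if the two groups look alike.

The routine is to extract once and treat the absorbance as attachment, but that assumes both kinds of film give up the same proportion of their stain. Alginate might produce a layer that holds on to more. We could then discard a useful additive because of neatly matching numbers. I have no evidence either way for this yeast, so I will check.

After the hour in ethanol, I will read the extracts, drain the carriers and examine them on a white tile. Every carrier, controls included, then gets submerged in 4 mL of 10% (v/v) acetic acid for an hour. I will measure this at 570 nm, zeroed on acid. If any stay violet, they all get further extractions until little signal remains.

With separate standards for the two solvents, I can calculate dye mass as blank-corrected absorbance × dilution factor × volume / slope. The brewers will get both fractions, the totals, and an interval for the difference.

Alginate itself binds this dye, so I need yeast-free blanks from both media, and cell counts before promising more yeast.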